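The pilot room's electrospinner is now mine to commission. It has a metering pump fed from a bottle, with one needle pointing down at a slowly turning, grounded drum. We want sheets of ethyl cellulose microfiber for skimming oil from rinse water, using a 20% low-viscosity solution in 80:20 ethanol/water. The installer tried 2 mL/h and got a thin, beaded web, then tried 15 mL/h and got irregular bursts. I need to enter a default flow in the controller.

The natural first move is to turn the pump down and adjust the voltage around 1 mL/h. That would leave me clearing dried polymer from the tip for a fraction of a gram per hour. The drum and pump do not change the liquid, which can pass through an unstable range and spin steadily again at 100–150 mL/h. Its cone then sits up inside the needle. The jet arrives as porous microfibers without beads, more consistent in width than the slow product, perhaps because ethanol loss precipitates the polymer on the way down.

With fume extraction running and the drum drive confirmed safe for ethanol vapor, I will start with a 22 G needle, 15 kV, and a 20 cm gap. I will test 1, 10, 30, 60, 100, and 150 mL/h, carrying on through the bursts and verifying delivery under back pressure. Each ten-minute sample will be vacuum-dried, weighed, and imaged. My default will be the quickest flow that reliably jets steadily and leaves distinct, unbeaded strands. The window may shift on this machine, and fast-spun sheets are weak, so I will also check that they peel off intact.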